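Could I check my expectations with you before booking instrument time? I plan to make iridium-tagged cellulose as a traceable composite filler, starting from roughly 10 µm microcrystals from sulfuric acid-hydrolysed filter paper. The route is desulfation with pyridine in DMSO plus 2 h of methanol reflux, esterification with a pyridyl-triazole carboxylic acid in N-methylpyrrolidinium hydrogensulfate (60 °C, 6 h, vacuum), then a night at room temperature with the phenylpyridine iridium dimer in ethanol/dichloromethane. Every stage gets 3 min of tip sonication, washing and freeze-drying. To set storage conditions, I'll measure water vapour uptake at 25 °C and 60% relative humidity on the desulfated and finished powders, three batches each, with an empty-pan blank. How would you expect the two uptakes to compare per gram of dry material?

Picture what one microcrystal goes through. Hydrolysis has already removed much of its disordered cellulose, and desulfation strips charged groups from its surface. Its harshest remaining experience is six hours in warm, acidic ionic liquid. If that opened its interior, many more hydroxyls would become available to water. However, hydrogensulfate is a weak hydrogen-bond acceptor compared with the chloride or acetate that dissolves cellulose. At 60 °C, I would expect surface esterification and perhaps slight etching, well short of the extensive disordering needed to raise uptake substantially. Brief sonication and a night in ethanol/dichloromethane should also leave the core intact.

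The crystal could leave that bath carrying hygroscopic salt or a few new sulfate groups. The salt is very soluble and faces two further rounds of washing. As a rough estimate, even 0.1 mmol/g of ionic sites holding three waters each would add only half a percentage point.

By the time it reaches the balance, it has been freeze-dried like its desulfated counterpart, and water meets much the same accessible hydroxyls. The iridium complexes cover some sites and add mass that sorbs little, but a few percent of label would lower uptake by only a few tenths of a percentage point.

I would expect similar uptakes, roughly 40–60 mg of water per gram of dry powder, with the finished material perhaps slightly lower. Go ahead and book the time, drying both to constant mass in the instrument first. The same sealed, dry storage should suit both.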